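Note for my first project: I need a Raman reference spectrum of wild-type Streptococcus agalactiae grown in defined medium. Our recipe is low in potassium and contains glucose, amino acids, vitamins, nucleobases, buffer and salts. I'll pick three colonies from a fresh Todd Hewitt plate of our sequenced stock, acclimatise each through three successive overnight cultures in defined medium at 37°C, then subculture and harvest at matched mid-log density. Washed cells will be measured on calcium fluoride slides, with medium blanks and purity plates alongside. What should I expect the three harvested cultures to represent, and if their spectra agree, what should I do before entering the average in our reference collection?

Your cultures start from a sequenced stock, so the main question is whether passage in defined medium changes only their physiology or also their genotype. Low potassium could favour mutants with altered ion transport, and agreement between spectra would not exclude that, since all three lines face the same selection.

Purity plates would not reliably reveal it either, and the stock's sequence describes only what went in. Still, three overnights seem brief, and nothing you describe would make one expect a large genetic shift. What has been observed experimentally in this organism, and could not be reasoned out, is that one to three cultures in such a medium can strongly enrich mutants in fabT, which encodes the repressor of fatty acid synthesis, whereas Todd Hewitt seems not to. Why is unsettled, and the evidence is too thin to say that every strain behaves this way. Your acclimatisation is just that sort of exposure, so the harvests may be part mutant even if all three spectra agree.

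For a wild-type reference, preculture in Todd Hewitt, wash, and move the cells into defined medium only for a few doublings on the day of harvest. Keep a pellet from each culture you measure and sequence fabT from it in bulk, comparing the traces with the stock's for secondary peaks or frameshifts. Enter the average, with its growth history, only if no mutant population is detectable.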